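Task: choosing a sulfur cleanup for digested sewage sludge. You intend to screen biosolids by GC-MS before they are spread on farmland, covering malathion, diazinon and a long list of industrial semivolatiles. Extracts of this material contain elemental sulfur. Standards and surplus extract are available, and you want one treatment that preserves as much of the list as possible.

A quick switch to tetrabutylammonium (TBA) sulfite, prompted by EPA's pesticide caution about copper powder, may cost you more analytes. In clean solvent, TBA sulfite leaves more semivolatiles poorly recovered than coarse, acid-activated, rinsed copper granules do, and roughly 80–90% of malathion and diazinon survives refrigerated overnight contact with granules. Sludge performance is unproven, so spike real extract in triplicate, treat it with granules, and subtract a treated, unspiked aliquot. Adopt granules if recovery meets your needs and m/z 64 and 256 show the sulfur gone. Otherwise, compare TBA sulfite on fresh extract.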